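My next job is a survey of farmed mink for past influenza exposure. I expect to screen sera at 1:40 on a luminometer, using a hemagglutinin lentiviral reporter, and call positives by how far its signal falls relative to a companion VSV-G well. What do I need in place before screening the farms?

I need a companion virus that mink serum leaves untouched, or true positives could look negative. Ferret sera are said to inhibit VSV-G lentivirus yet spare RdPro-coated particles. That tells me to test mink, without telling me the answer.

I will prepare three sera as for screening and dilute them from 1:40 against VSV-G in duplicate, comparing light output with serum-free wells. If output holds steady, VSV-G stays. If it dips, I will repeat with RdPro and adopt that only if its curve is level.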